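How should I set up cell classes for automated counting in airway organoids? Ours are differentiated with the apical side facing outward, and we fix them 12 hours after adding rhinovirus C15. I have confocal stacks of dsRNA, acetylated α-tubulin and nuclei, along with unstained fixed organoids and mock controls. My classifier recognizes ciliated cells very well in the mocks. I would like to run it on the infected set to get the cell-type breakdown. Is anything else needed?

Stain your remaining organoids for FOXJ1 and base the ciliated class on that nuclear signal. Rhinovirus C can disperse a ciliated cell's apical tubulin within 12 hours while FOXJ1 remains. A classifier that looks for tufts can therefore perform beautifully on mocks and still mislabel the infected cells you care about.

Learn the FOXJ1 threshold from tufted and untufted cells in mocks from the same donor. Take whole-depth stacks with slices at most 1 µm apart, and inspect dsRNA-to-nucleus assignments in orthogonal views, setting unresolved ones aside.

Have the program output two fields. Identity is ciliated for any FOXJ1-positive cell, ciliated but flagged for an obvious tuft without FOXJ1, and otherwise non-ciliated. Tubulin pattern is apical, dispersed or absent. Report ciliated infected cells over scorable infected cells by donor, next to the tuft-based figure.

Not every lab sees this effect, and the small evidence base may not extend to organoids, so test it. FOXJ1-positive cells should lack tufts more often when infected than in neighbors or mocks. Otherwise, they may just be immature. Many flagged infected cells would suggest that FOXJ1 is unstable.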